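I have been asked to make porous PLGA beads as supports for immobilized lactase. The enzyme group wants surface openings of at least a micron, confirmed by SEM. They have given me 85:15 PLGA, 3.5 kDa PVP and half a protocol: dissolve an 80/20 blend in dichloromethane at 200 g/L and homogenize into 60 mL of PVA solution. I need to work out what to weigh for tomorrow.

The weights follow from the oil volume, and that is the choice most likely to decide whether I get pores. My instinct is to use 0.6 mL, so that the bath can dissolve all the solvent and harden the beads quickly. But saturation is around 1–1.5% v/v, and the useful range sits above it, at 2–2.5%. At 1% I should expect submicron holes. By 3%, which is only 1.8 mL here, I should expect small ones or none.

Perhaps fast hardening traps PVP in tiny domains while slow hardening lets it leak away, though that explanation is untested.

So I will start at 0.02 × 60 mL = 1.2 mL. That holds 240 mg of solids, or 192 mg of PLGA and 48 mg of PVP.

The range has little evidence behind it, so I will also run 0.9, 1.5 and 1.8 mL and image several washed beads from each. One finely pitted batch could not tell me which way to move. The enzyme can wait until I have located the peak.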